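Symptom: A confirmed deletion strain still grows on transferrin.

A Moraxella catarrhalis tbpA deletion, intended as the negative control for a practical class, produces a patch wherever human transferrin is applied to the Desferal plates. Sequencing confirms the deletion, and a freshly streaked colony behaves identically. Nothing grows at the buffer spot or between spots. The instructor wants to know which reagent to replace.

Likely cause: There is too little chelator. Enough Desferal to stop background growth can still allow feeding without TbpA, probably on iron shed by the protein. Repurifying the transferrin is unlikely to help.

Remedy: Plate the deletion and wild type across 10–50 µg/ml Desferal. Identify the range where only wild type grows, and grows well, then work comfortably above its lower edge. Establish a separate range for lactoferrin using an lbpA deletion. Examine any other mutants at both edges, since the highest doses can also stop strains whose receptors are intact.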